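Can a buffer hold conditions steady and still spoil an experiment? Yeast cultures acidify as they grow, so it is tempting to add plenty of citrate-phosphate. At neutral pH, even moderate amounts cause a long delay before growth. The reason is unknown, but the general point is that an ingredient supplied in bulk for one job may have other effects.

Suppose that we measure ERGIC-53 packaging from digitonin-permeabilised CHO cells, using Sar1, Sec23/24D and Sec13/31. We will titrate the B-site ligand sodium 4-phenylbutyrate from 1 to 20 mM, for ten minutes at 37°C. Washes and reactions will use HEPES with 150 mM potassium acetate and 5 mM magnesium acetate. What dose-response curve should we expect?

The main salt dwarfs every dose and is never varied. Such an excess lets a poor binder compete with the intended one.

Acetate stands where citrate-phosphate did, and packaging stands for growth. Unlike the yeast effect, this one has a candidate mechanism, since acetate binds the B-site arginines that recognise carboxylates on export signals and the drug. Baseline packaging will probably be lower and the curve shifted towards higher doses, understating potency by an unknown amount. Yeast can simply be buffered more lightly, with a change of nitrogen source, but here we keep the salt and change its anion.

1. Run reactions in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2.
2. Permeabilise in acetate if convenient, but wash and resuspend in chloride buffer.
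3. Keep all coat stocks in chloride.
4. Equalise sodium across doses with NaCl, and expect packaging to be roughly halved at 10 mM drug.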